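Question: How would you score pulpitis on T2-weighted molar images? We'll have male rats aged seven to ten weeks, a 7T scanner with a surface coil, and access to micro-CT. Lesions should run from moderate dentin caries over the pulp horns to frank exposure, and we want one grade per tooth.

Best answer: Any grading scheme needs a zero, and it's tempting to assume that zero means no conspicuous signal. Wherever normal anatomy stands out, that assumption promotes healthy specimens to mild disease.

Your lesions overlie such a place. Young rat horns are nearly always bright, whether sound or under moderate caries, so counting them would greatly overstate early pulpitis. Peak intensity won't rescue the grading, since it doesn't detectably climb as unexposed lesions deepen.

Grade by pattern. Stage depth independently on micro-CT, learn the normal horn outline from sound teeth of matching age, and inspect consecutive slices. Call horn-only brightness "indistinguishable from normal", wider coronal brightness "suggestive of spreading inflammation", and a dark focus around an exposure "suggestive of severe inflammation". The accuracy of these categories is unknown, so test them on sound teeth you've set aside and against histology. Only sections can tell you which teeth in the first category have early disease.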